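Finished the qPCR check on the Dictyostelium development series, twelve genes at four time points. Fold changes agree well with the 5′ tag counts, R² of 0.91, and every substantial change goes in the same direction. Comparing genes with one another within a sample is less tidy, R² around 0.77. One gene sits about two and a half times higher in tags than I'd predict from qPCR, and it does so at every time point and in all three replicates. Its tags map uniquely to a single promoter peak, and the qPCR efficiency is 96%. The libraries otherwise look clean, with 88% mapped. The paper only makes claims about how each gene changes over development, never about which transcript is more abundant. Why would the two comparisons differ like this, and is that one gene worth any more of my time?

That gene isn't worth more bench time, and your validation supports the claims you're making. The difference between the two comparisons is just what I'd expect.

Each method detects each transcript with its own efficiency. Tag counts depend on how readily reverse transcriptase reaches the cap, how well the first few bases support template switching, and how well the tag amplifies, which can vary considerably in a genome as AT-rich as Dictyostelium's. qPCR has its own offsets from reverse transcription yield, amplicon position and fluorescence per product. A 96% efficiency shows that the amplicon doubles properly, but says nothing about how much of the RNA became cDNA. When you compare a gene with itself over time, those factors cancel. When you compare different genes, they remain, so 0.91 for changes and 0.77 for levels are both respectable.

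Your outlier behaves exactly like one of these fixed offsets. A factor of 2.5 is only about 1.3 qPCR cycles, and because it is the same at every time point and in every replicate, it leaves the fold changes untouched. Unique mapping to a single promoter peak also makes misassigned tags unlikely. My guess is a start sequence that is captured particularly well, or a qPCR target region that is underrepresented in the cDNA, but your conclusions hold either way.

Keep the gene in the analysis, and plot log2 fold changes from the two methods against each other, giving the slope as well as R². Leave out the baseline time point, since its values are zero by definition and flatter the fit. One sentence in the paper can explain that gene-specific detection efficiencies limit comparisons between transcripts but cancel in comparisons across development. If you ever need that gene's absolute abundance, calibrate against a quantified in vitro transcript taken through reverse transcription. For now, I'd get on with writing.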